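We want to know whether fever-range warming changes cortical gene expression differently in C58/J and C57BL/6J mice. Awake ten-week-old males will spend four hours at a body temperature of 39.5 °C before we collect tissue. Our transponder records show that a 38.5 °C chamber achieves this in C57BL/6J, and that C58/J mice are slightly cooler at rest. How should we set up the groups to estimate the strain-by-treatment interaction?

Body temperature levels off when heat loss balances heat production, so body = chamber + gap. The required setting is therefore 39.5 °C minus the gap at that target. The gap is roughly 1 °C in C57BL/6J but 6 °C in C58/J, despite its cooler baseline, giving 38.5 °C and 33.5 °C. A shared 38.5 °C pushes C58/J beyond 40 °C, confounding your interaction with unequal heating. These values come from one laboratory, and gaps may vary with the setting, so pilot C58/J at 33.5 °C, adding 0.5–1 °C only after readings level off below target. Then compare groups at matched body temperatures.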